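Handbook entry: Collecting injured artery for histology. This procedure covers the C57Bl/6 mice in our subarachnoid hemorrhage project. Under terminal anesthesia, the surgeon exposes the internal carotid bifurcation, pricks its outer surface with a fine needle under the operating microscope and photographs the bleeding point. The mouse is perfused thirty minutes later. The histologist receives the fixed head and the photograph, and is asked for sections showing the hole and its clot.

Take a small block centered on the bifurcation and section it as usual. Collection has to begin at the carotid canal when a filament is advanced blindly inside the artery, because in C57Bl/6 mice it usually seems to exit proximally, near a sharp bend. Here the needle comes from outside and the surgeon sees it enter, so that bend cannot affect the site.

1. Match the specimen to the photograph, using the middle and anterior cerebral arteries as landmarks. This tells you which face of the vessel was pricked.
2. Free the bifurcation before lifting the brain fully, so that traction does not enlarge the hole.
3. Trim with a short margin on the trunk and each branch, leaving the clot attached. Pulling it off could remove the wound edges.
4. Record the orientation and cut serial sections, since a needle hole can fall between widely spaced levels.
5. Confirm a breach with intact wall on either side, which shows that the block holds the complete injury.

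No pilot mapping or skull base decalcification is needed.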